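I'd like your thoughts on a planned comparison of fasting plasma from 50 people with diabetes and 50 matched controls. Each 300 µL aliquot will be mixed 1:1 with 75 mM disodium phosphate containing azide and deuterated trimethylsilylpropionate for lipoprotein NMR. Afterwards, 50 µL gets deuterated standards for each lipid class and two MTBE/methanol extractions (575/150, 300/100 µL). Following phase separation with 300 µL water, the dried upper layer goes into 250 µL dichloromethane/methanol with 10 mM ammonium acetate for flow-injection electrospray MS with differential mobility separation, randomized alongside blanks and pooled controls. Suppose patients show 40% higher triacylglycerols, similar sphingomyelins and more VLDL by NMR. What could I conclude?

If this comparison gave a wrong answer despite clean blanks and tight pooled controls, the cause would have to be a reproducible bias that differed between groups and escaped the internal standards.

The added phosphate is one candidate, since salts can suppress electrospray and flow injection provides no chromatographic cleanup. Each 50 µL portion contains about 1.9 µmol of phosphate, but after phase separation almost all of it stays in the lower aqueous layer, along with most of the azide and trimethylsilylpropionate. Triacylglycerols and sphingomyelins extract well under these conditions. Any carryover is similar in both groups, competes with 10 mM ammonium acetate and affects the deuterated standards much as it affects the analytes. It is very unlikely to create a selective 40% difference.

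A second candidate is imperfect matching between standards and triacylglycerol species, whose responses vary with chain length and unsaturation. Diabetes can shift that composition, and pooled controls would not reveal the resulting bias. This could modestly alter the size of the increase, but creating all of it would require an implausibly large change in average response. Moreover, NMR is performed before extraction and does not depend on ionization, and its finding of more VLDL, the main carrier of fasting triacylglycerol, supports the same reading.

The reasonable conclusion is that these patients have about 40% higher fasting plasma triacylglycerols, probably carried largely in VLDL, with no detectable change in sphingomyelins. That is coherent with diabetic dyslipidemia, since most sphingomyelin resides in LDL and HDL. Absolute concentrations must account for each extract containing 25 µL of original plasma, although that dilution cancels in the group ratio. The data do not distinguish increased VLDL production from slower clearance, or establish diabetes itself as the cause.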